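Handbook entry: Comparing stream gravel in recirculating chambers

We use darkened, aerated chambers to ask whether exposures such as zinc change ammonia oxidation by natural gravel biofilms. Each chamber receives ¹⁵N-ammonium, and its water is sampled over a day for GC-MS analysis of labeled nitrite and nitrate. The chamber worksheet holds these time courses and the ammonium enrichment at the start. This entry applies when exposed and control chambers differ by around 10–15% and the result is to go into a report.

1. **Treat the worksheet rates as provisional.** Biofilms take up tracer and release unlabeled ammonium, so ammonium's ¹⁵N fraction, F, falls. An exposure that hastens this turnover can create the whole difference, even with excellent replication and linear plots.

2. **Pair the chambers within every treatment.** Give one ¹⁵NH₄⁺ and unlabeled nitrite, and its partner ¹⁵NO₂⁻ and unlabeled ammonium. Match the additions, for example 1 µM each in nutrient-rich water. This step matters most, because the partner yields a rate that does not depend on F.

3. **Sample about four times, starting at zero.** The equations need both concentrations and ¹⁵N fractions of nitrite and nitrate. Remove nitrite from the nitrate aliquots with sulfamic acid so that its label is not counted as nitrate.

4. **Follow F too, if possible.** Dividing product ¹⁵N accumulation by time-averaged F corrects the ammonium-labeled chambers directly.

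5. **Calculate rates in the nitrite-labeled chambers.** Let f be nitrite's average ¹⁵N fraction during an interval Δt. Nitrite oxidation equals Δ[¹⁵NO₃⁻]/(f × Δt). Ammonia oxidation equals Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation. The last term restores unlabeled nitrite that has already become nitrate.

6. **Test the assumptions.** Label lost from nitrite should turn up in nitrate, since the equations allow no other nitrite sources or sinks, and anoxic pockets in gravel can consume it. Very slow oxidation may also change a large nitrite pool too little to measure.

7. **Compare first-order rate constants when ammonium is subsaturating or unequal.** Dividing rate by ammonium concentration helps separate substrate supply from activity.

8. **Compare the exposure effect between methods.** A gap that changes with treatment reveals a treatment-dependent bias, for which no general correction factor is established. Report inhibition only if it survives step 4 or 5. With starting F alone, call the rates apparent and state that dilution could explain the difference.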